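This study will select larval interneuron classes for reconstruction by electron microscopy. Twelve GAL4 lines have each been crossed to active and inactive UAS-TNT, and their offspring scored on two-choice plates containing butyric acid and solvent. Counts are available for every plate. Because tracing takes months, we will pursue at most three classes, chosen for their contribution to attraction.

Selection will not rest on the existing differences. Every line shares the active TNT stock, which may lower attraction without a driver, even when backcrossed. Comparison with inactive TNT could therefore make all twelve look necessary and commit us to tracing irrelevant cells. Support for this bias is confined to one odorant and assay, so we will measure it directly.

Both TNT stocks will be crossed to the background strain. These larvae and the driver with inactive TNT controls will be piloted across concentrations. We will lock the lowest giving strong, comparable attraction in all controls, regardless of where wild type saturates.

Each candidate will then be retested with its three controls concurrently. Plate preference will be (O − S)/(O + S), using odor and solvent counts. A two-way ANOVA will estimate (driver with active − driver with inactive) − (active alone − inactive alone), with a confidence interval.

A class qualifies only if its silenced group falls below both driver with inactive TNT and active TNT alone in adjusted post-hoc tests. Qualifiers will be ranked by the estimated loss at that concentration. If none qualifies, none will be traced.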